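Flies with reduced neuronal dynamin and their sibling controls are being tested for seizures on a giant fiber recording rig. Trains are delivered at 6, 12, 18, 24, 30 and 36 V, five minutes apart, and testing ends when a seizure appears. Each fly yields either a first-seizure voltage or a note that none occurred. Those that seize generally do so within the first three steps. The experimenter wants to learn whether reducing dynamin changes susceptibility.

Suppose each fly has a fixed threshold T. It seizes during the series exactly when T ≤ 36 V, so the expected seizing fraction is P(T ≤ 36), wherever the series starts.

Now let unsuccessful trains raise T, as they apparently can despite five-minute rests. If a fraction q would seize from a high start, and the extra weak trains protect a share s of these, the low start yields q(1 − s). One schedule cannot separate small q from large s. Because s may differ by genotype, scoring non-responders as "above 36 V" can create a false threshold difference.

We must therefore measure q directly. Randomize fresh flies of each genotype between the full series and 24, 30 and 36 V, then compute from the seizing fractions:

D = (knockdown − control, low start) − (knockdown − control, high start).

Fixed thresholds predict matching arms within each genotype, and hence D = 0. The four independent binomial variances add, giving SE ≈ √Σ[p(1−p)/n] for fractions p and group sizes n. A clearly negative D suggests that the schedule contributes to the knockdown's resistance.

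Evidence for protection remains limited, and equal effects in both genotypes would cancel in D, so inspect each genotype's two fractions before fitting thresholds.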